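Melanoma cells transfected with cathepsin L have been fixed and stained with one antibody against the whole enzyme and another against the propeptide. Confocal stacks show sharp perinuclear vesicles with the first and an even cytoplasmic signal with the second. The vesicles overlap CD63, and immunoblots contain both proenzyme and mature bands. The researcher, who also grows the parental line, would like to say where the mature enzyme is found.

Imagine two vesicles. One holds mature enzyme, and the other holds proenzyme with its propeptide epitope covered. Both bind the total antibody and neither binds the propeptide antibody, so subtraction labels both mature. A denaturing lysate blot uncovers the epitope but loses the location.

Only the second vesicle can exist in a cell without mature enzyme. It follows that such cells provide the test.

Check the parental line by reducing blot for proenzyme without detectable mature bands. If it qualifies, stain and image both lines identically in at least three independent cultures. Quantify each stain's patchiness as 100 × standard deviation / mean in summed stacks of nucleus-free cytoplasm, and obtain its three-dimensional Pearson correlation with CD63.

If the difference between antibodies persists in parental cells, or no line qualifies, the vesicular form must stay unassigned. A difference unique to cleaving cells favors mature enzyme, pending a blot of purified vesicles.

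The covered epitope is a hypothesis with limited support, so verify antibody specificity in knockout cells too.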